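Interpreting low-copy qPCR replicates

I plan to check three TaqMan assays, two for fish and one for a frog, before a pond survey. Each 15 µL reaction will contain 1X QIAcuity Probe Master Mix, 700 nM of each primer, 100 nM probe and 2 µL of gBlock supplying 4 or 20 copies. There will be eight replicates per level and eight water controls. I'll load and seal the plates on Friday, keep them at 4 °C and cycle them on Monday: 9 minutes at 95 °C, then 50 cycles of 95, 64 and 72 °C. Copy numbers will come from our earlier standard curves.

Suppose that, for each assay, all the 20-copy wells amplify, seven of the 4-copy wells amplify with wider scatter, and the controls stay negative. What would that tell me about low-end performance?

Let's follow one gBlock molecule from Friday. First it has to get into a well. At an average of four copies, Poisson sampling gives a standard deviation of two copies and leaves about 2% of wells empty. At twenty, the relative scatter falls from 50% to 22%, and empty wells essentially vanish. So we expect wider scatter at four even with perfect chemistry.

Our molecule then spends about three days beside primers, probe and polymerase. Could primer dimers form and later outcompete it? That would need appreciable polymerase activity, but this is a hot-start mix held at 4 °C. Primers may pair briefly, yet they are scarcely extended, and the probe stays intact in the dark.

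Could the molecule decay or stick to the wall? It is short, double-stranded DNA in clean, cold buffer, so damage over a weekend should be negligible. Some may adsorb, but it stays in the well where it will be heated and amplified. On Monday, it should reach the 95 °C activation step as usable template.

Now we count. One miss in eight happens about 14% of the time from sampling alone, so it is unremarkable for any one assay. Three misses in 24 is more than ideal sampling predicts and suggests roughly two to three effective copies per well. A modest dilution error or imperfect single-copy detection would explain that without any storage damage.

We would conclude that all three assays work well at the low end, detecting 20 copies consistently and four copies most of the time, with no sign of contamination. The 95% detection limit probably lies between 4 and 20 nominal copies per reaction, although eight wells cannot locate it precisely. Near four copies we should report detections and treat copy estimates as rough. This describes clean template, with performance in pond extracts still to be established.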